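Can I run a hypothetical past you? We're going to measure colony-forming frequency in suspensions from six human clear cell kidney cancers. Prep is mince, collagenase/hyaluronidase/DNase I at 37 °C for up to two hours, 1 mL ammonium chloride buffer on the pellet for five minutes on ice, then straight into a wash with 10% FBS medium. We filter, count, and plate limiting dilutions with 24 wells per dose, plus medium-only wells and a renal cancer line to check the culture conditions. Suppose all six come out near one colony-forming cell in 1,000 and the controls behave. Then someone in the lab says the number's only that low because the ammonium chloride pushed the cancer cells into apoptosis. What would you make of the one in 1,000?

I'd start with how much killing that explanation needs. If the true frequency were even one in 100, the lysis step would have to disable 90% of the colony-forming cells while leaving them intact enough to be counted, and do so to about the same degree in all six tumors.

That's a lot to ask of five minutes on ice. Ammonium chloride bursts red cells because their abundant anion exchanger and carbonic anhydrase let them load with salt and swell quickly. Nucleated cells take up the salt much more slowly and generally tolerate a brief exposure, with a passing shift in internal pH. Long or warm incubations can hurt them, but yours is short, cold and followed straight away by a wash in serum. Even losing a fifth of the colony formers would only mean that the true value was one in 800, which is about within the uncertainty of a limiting dilution with 24 wells per dose.

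Nor does the number need a special explanation. Most cells fresh from a solid tumor don't found colonies in culture, and the suspension includes immune and stromal cells too. Your cell line shows that the conditions support growth, and the medium-only wells are clear.

I'd keep the lysis step and report the result as measured: about one cell in 1,000 in these suspensions forms a colony under your culture conditions.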